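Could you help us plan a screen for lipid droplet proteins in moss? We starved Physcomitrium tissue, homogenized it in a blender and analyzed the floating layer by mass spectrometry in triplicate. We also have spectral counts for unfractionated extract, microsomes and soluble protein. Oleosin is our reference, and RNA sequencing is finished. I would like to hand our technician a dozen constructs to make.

Begin by confirming intact, stainable droplets and plentiful oleosin. Even a true coat protein may lack enrichment against every control, so oleosin's ratio should neither fail your preparation nor become your selection threshold.

Next, compute each consistently detected protein's share of length-corrected counts and average the triplicates. Drop recognizable contaminants and fill most of the twelve places from the top. Abundance is enough, so include a few unenriched proteins. Don't favor rare, induced proteins or exclude anchorless ones.

Finally, costain the fusions for neutral lipid, because this strategy has only narrow support from algae.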